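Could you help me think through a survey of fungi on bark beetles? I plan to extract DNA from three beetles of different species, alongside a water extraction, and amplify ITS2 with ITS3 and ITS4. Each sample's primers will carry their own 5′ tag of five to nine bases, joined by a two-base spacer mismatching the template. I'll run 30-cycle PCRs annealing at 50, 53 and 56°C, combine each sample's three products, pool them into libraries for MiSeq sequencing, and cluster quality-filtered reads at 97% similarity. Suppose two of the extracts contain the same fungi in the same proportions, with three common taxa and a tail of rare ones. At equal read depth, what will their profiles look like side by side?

I picture myself as a fungal template in either tube. At the first annealing step, a primer finds me with its tag dangling behind. Could one sample's tag pair with my flanking bases and favour me over my neighbours? The mismatched spacer interrupts that pairing, and my flanks lie in conserved 5.8S and 28S sequence, so most neighbours would get much the same help. Within a few cycles, my descendants carry the whole tagged primer sequence and match it perfectly, as does everyone else's progeny. A twofold distortion would need roughly a 2–3% advantage sustained for 30 cycles, or a large early one. The tag has little opportunity to supply either, especially across three pooled, permissive annealing temperatures.

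My length, GC content or a mismatch under the primer itself could still handicap me, but I meet that handicap equally in both tubes.

If I belong to a rare fungus, my journey is chancier. With only a few copies present, I may miss the pipette, go uncopied in the early cycles or never reach the flow cell. Combining three reactions improves my odds without guaranteeing that I appear. A common taxon has enough copies to average out this luck.

So I expect closely matching profiles, with the same three dominant taxa at similar proportions, though not necessarily their true proportions in the extracts. The tails will overlap only partly, with taxa represented by a few reads often appearing in just one sample. Abundance-weighted similarity will be high, presence–absence similarity will be lower, and the tags should make little difference.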